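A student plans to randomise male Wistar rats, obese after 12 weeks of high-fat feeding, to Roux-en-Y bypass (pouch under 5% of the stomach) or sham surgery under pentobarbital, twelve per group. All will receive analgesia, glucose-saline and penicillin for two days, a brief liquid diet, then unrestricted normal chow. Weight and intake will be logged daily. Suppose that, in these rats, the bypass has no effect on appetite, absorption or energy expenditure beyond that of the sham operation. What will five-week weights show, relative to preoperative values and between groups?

The obvious expectation is that a bypass with no effect on appetite, absorption or energy expenditure will leave the two groups weighing about the same. Weight change follows energy balance, and randomisation should give them similar starting weights.

What could make the operation look effective anyway is the change of food. These rats became obese on an energy-dense, palatable diet, and rats moved from such food to chow usually eat fewer calories for a time, even with unrestricted access. Surgical stress and the liquid diet add to the deficit. The bypass rats should therefore lose weight, perhaps roughly a tenth over the first week or two, before levelling off or regaining. Anyone comparing them only with their own preoperative weights could wrongly credit the bypass.

For the diet switch to create a gap between groups, however, it would have to affect them differently. Here the sham rats have the same feeding history, anaesthetic, aftercare and chow, so they should lose weight in the same way, and the daily intake records should overlap too.

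At five weeks, both groups will probably be somewhat below their preoperative weights or back near them, depending on how much regain and continued growth offset the early loss. The expectation of no difference between groups, beyond sampling variation, holds, and the sham comparison will correctly show no weight loss attributable to the bypass.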